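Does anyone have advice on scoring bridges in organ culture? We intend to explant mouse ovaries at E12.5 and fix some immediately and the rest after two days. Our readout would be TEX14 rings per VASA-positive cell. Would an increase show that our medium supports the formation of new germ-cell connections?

Not by itself. In wild-type ovaries developing in the embryo, TEX14 coverage of RacGAP rings goes from roughly half at E12.5 to roughly 90% at E14.5, with no gain in RacGAP rings per germ cell. Your starting count is therefore halved, though whether explants follow the same course is unknown. The rings lacking TEX14 might be new bridges or temporary midbodies, so neither marker alone demonstrates new connections. Co-stain RacGAP at both time points, include freshly fixed E14.5 controls, and report each ring count per germ cell plus the share carrying TEX14.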